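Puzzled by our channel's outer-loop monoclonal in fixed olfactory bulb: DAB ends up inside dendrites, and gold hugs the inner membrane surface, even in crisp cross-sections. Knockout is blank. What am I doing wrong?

Probably nothing. The blank knockout supports specificity, and an antibody raised against an outer loop can label the cytoplasmic side in fixed brain, as the Kv4.2 monoclonal K57/1 does. DAB can spread, and gold can stray 20 to 30 nm, but scatter should not consistently fall inward.

The cause is uncertain. Processing might displace the loop, the topology prediction might be wrong, or the clone might bind somewhere other than advertised. Confirm the clone, ask the supplier for the exact immunogen and any epitope mapping, and compare those residues with a current structure of the channel or a close relative.

The best check is to run an antibody against an intracellular part of the channel in parallel, with identically processed knockout tissue. Check too that your gold follows the plasma membrane rather than cisternae just beneath it. If side and distribution match, keep your protocol, count the inner gold and report the label as on the cytoplasmic face. That does not establish where the loop sits in life.

If you need to know that, stain live transfected cells for 30 to 60 minutes at 4 °C, then wash and fix, alongside cells fixed and permeabilized with 0.1% Triton. Include an extracellular tag or a recording to prove the channel reaches the surface, and anti-tubulin to check that the live cells are intact. Add a fixed, detergent-free coverslip with the same tubulin control, in case fixation itself exposes the site. Staining only after permeabilization supports a cytoplasmic epitope in those cells. Live staining indicates an external one, but would not invalidate your tissue labeling.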